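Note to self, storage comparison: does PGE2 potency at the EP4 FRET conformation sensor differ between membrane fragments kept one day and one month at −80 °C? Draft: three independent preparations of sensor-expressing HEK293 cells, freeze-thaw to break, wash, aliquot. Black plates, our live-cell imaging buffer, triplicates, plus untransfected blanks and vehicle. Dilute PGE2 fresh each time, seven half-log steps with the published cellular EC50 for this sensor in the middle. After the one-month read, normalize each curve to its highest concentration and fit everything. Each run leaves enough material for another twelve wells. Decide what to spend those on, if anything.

The sensor begins in living cells, with ion gradients, GTP and G proteins around it. Freeze-thaw opens those cells, and washing removes the nucleotides while the receptor stays in the pellet. Some material will be lost, but that mainly costs signal, and untransfected blanks cover background. Aliquoting avoids repeated thawing, and three preparations each read at both times keep preparation differences out of the comparison.

The receptor that reaches the well may behave differently, though. Without GTP, any remaining coupled G protein can stabilize high agonist affinity, and the cytoplasmic face now meets imaging buffer. The cellular EC50 need not carry over, and I can't be sure how far it will move.

The PGE2 is freshly diluted, so ageing of working solutions is ruled out. Washed fragments should barely metabolize it or transport it away, which could also increase apparent potency relative to cells. Binding to abundant receptor could deplete the lowest doses and push the other way.

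Then the signal becomes a number. Seven half-log points span three logs, only about thirtyfold either side of the borrowed midpoint. If potency is tenfold weaker, the top dose gives roughly three quarters of the maximum, yet normalization calls it complete. If it is tenfold stronger, the lowest dose already gives about a quarter, and a larger shift leaves mostly plateau. Vehicle anchors zero but cannot locate a missed transition. Because fitting waits until the month is over, I would discover this when the one-day condition could no longer be repeated on those preparations.

Extra replicates would not repair that, whereas twelve wells buy four more concentrations in triplicate. I'll spend them on extending the series by two points at each end, in full-log steps, at both storage times, with solvent matched throughout. If the twelve must cover all three preparations, single wells per added concentration will do. I'll also fit the one-day curves that same day, before normalizing. If both plateaus appear, the layout stays; if either is missing, I'll recentre and reread spare aliquots immediately, or restart that preparation.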